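When you compare an overproduced, fluorescently tagged mutant with its wild type, the mutant's localization can differ between tags even though the wild type looks alike with each. Giving both proteins the same tag therefore does not show that the mutation alone explains an accumulation.

In Tetrahymena, an overproduced ciliary kinase with weakened activity collects at ciliary tips when fused to GFP. Fused to mCherry, it occupies the base and shaft without tip enrichment. The active kinase is enriched at the base with either tag. The evidence is qualitative and limited to one N-terminally tagged mutant. Whether the same happens at native expression, or with other proteins or compartments, is not established, so check any tagged mutant whose accumulation you mean to interpret.

The cause is unsettled. The tip signal may be an artifact of GFP molecules sticking together. Alternatively, it may be real, and missed with mCherry because of lower expression, strain background or interference from that tag.

Reproducibility does not settle the matter. Tip accumulation recurs with other kinase-domain mutations, and with the unmutated GFP fusion in cells lacking the kinase's activator. That makes it a useful hint of low activity, to be confirmed by a kinase assay, but all these cases share the tag. More clones or alleles cannot test it. Until you change the label, attribute the pattern only to that fusion.

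Before investigating mechanism, retag both mutant and wild type with an unrelated monomeric fluorescent protein. Keep the promoter, linker, fusion position and strain background constant, and confirm that the retagged wild type is still active. Image all four constructs side by side at similar expression. Plot intensity along the structure, from base to tip in a cilium, and ask whether mutant and wild type differ under each tag.

Judge each feature separately. Even with mCherry, the weakened kinase differs from the active one by spreading along the cilium.

The swap is less necessary if independent evidence about the untagged mutant already confirms the pattern.

If the accumulation persists with both tags, a quirk of one tag is unlikely and trafficking is worth investigating, although overproduction may still matter. If it disappears at similar expression, report it as tag-dependent, without assuming that the second tag is the faithful one. The first thing to try then is antibody staining of the untagged mutant at that expression level. Include cells lacking the antigen, because antibody background sometimes marks ciliary tips. Meanwhile, base claims about where the protein goes only on features that survive the swap.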